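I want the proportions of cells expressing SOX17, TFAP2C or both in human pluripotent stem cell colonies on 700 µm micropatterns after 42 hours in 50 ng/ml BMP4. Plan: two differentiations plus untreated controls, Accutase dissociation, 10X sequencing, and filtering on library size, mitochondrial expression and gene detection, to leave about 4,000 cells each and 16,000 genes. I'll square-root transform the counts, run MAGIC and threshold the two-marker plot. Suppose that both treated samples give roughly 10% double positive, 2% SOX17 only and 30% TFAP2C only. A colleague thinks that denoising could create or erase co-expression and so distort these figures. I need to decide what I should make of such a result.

Let's start with what MAGIC does. It averages each cell with neighbours chosen from the whole transcriptome, so it can fill in missed transcripts, but it can also spread a marker between adjacent populations. We need to ask whether that spreading could manufacture our 10%.

Out of 4,000 cells, we have about 400 double positives, 80 with SOX17 only and 1,200 with TFAP2C only. These fit the expected BMP4 fates: primordial germ cell-like cells, endoderm, and mainly amnion-like cells. Those fates differ across many genes, so neighbours should mostly share an identity. To invent 400 double positives, smoothing would have to spread SOX17 from a small endoderm group into five times as many unrelated cells. That is unlikely at ordinary settings, as is erasing a group of hundreds. Blurring at the boundaries is plausible and matters most for the 2%. Agreement between differentiations doesn't test this, since both share the method.

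Could doublets do it? With roughly 3% doublets, and only about 1% of those pairing the two single-positive types, we get a negligible contribution.

So we should accept the result as approximate proportions of recovered cells, with about a tenth co-expressing both genes and probably being germ cell-like. We can confirm that the same cells show NANOS3 and PRDM1 in unsmoothed counts, that untreated controls lack this group, and that modest changes in smoothing and threshold preserve it. Raw co-detection will be lower because of dropout. The 2% is our least precise figure, but denoising is unlikely to overturn the overall picture.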